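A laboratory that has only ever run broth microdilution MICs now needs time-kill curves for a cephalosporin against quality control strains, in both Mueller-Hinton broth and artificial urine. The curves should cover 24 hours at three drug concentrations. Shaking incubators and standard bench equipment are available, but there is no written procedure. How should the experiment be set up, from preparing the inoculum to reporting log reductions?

Run shaken flask cultures with viable counts, basing your procedure on CLSI M26. First measure the MIC in both cation-adjusted Mueller-Hinton broth and artificial urine, using a strain such as E. coli ATCC 25922. Confirm that the broth MIC is within its QC range and that the strain grows in the urine, since poor growth alone reduces cephalosporin killing.

For each medium, prepare flasks at 1, 4 and 16 times its MIC using fresh drug, plus growth and sterility controls. Use 20 mL of prewarmed medium in 125 mL flasks. Grow three to five fresh colonies to exponential phase in the matching medium, adjust to 0.5 McFarland, and add 100 µL to all but the sterility flask, giving roughly 5 × 10^5 CFU/mL. Incubate at 35 to 37 °C and 180 rpm.

Sample just before adding drug and at 2, 4, 6, 8 and 24 hours. Immediately make tenfold dilutions in saline, changing tips at each step and going to 10^-7 for grown cultures. Spread 100 µL of three or four dilutions on tryptic soy agar, including undiluted sample where you expect killing. Incubate for 18 to 24 hours and count plates with 30 to 300 colonies where possible. Pilot one strain first to learn which dilutions you need.

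In that pilot, check carryover by plating about 100 CFU with and without the highest drug concentration. If recovery falls, pellet and wash samples before plating. Plates may also miss wall-damaged survivors, and not necessarily equally from both media. To check, plate one washed, treated sample from each and also dilute it tenfold to extinction, in triplicate, in its own drug-free medium. Once no more wells turn turbid, read the count from a most probable number table. If it repeatedly exceeds the plate count more than about fivefold, compare the media using liquid counts and report these alongside CFU.

CFU/mL is the colony count multiplied by the dilution factor and divided by the volume plated in mL. Log reduction is log10 CFU/mL at time zero minus that at each later time. Plot mean log10 CFU/mL with standard deviations from three separate days, marking the 10 CFU/mL detection limit and reporting empty plates as below it. A reduction of at least three logs is bactericidal. Regrowth at 24 hours is common near the MIC, and retesting the survivors' MIC helps distinguish resistance from drug decay.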